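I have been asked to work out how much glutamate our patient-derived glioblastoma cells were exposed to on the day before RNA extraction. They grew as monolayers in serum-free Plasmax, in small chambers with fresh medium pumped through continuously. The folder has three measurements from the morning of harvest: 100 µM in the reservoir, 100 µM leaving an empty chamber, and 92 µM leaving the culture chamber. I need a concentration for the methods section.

Could the cells have gone short? With one feed a day, monolayers like these can strip out glutamate in about 3 hours and spend the other 21 near zero. Labs disagree on that, so I should check our own readings. Our medium was replaced continuously, and it still held 92 µM after passing over the cells. Supply clearly kept ahead of uptake, and there was no gap between feeds to reconstruct. I will take the inlet and outlet values as usual and report a steady exposure of roughly 90 to 100 µM.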